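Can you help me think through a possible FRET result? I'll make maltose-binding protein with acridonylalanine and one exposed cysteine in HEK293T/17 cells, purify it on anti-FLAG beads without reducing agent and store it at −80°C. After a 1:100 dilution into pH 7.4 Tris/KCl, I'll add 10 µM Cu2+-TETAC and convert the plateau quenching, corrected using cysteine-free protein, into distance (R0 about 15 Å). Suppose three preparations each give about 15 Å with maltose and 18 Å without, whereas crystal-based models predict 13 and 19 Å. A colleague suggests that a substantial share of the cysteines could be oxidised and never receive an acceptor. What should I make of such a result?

The readout is the average fraction of donor light lost on adding acceptor. With R0 at 15 Å, the measured distances correspond to about 50% quenching with maltose and 25% without, against predictions of 70% and 19%. If no cysteines reacted, corrected quenching would be near zero in both states. The cysteine-free control accounts for absorption and nonspecific quenching.

Oxidation is conceivable without reductant, but unlabelled protein would scale down both efficiencies by the same factor. Reducing 70% to 50% requires nearly 30% to be unlabelled. The maltose-free sample should then show about 14% quenching, or just over 20 Å. It instead gives 18 Å, shorter than predicted. Oxidation alone therefore fails, and a large unlabelled share would require the open-state model to be wrong by still more. A modest share remains possible, but 10% would add only about half an ångström.

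Probe flexibility can shift the two states in opposite directions. Each contains a spread of distances, and averaging their efficiencies pulls apparent distances towards R0. Together with an ordinary uncertainty of roughly 1–2 Å in modelled probe positions, this can plausibly account for both discrepancies.

The result is best read as real maltose-induced closure, in reasonable agreement with the structures, with the apparent 3 Å movement probably understating the true change. It is not evidence of substantial oxidation. If exact distances matter, donor lifetimes with maltose would help separate a distance spread from an unlabelled fraction, which would retain the donor-only lifetime.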